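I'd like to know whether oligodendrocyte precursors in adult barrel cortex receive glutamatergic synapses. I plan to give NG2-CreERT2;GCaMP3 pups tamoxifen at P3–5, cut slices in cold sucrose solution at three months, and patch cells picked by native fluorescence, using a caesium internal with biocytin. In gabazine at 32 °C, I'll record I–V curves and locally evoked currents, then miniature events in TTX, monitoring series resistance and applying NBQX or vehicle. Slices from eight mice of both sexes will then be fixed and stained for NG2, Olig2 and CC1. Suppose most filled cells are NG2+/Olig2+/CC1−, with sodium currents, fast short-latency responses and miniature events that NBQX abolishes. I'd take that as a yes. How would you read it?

Three months separate labelling from recording, which gives many labelled precursors time to become oligodendrocytes. The NG2 driver can also label pericytes, so fluorescence alone cannot identify our cells. Here, though, identity comes from the filled cells themselves. Olig2 argues against pericytes, while NG2, absent CC1 and sodium currents together point to precursors. Dim resting GCaMP3 might bias which cells we pick, but that matters for estimating how common innervation is, and we are asking whether it occurs. Tamoxifen should have cleared long before recording.

Could the currents reflect glutamate spilling from neighbouring neuronal synapses? Directly opposite a release site, glutamate reaches roughly millimolar levels for up to a millisecond. A micrometre away, the peak from one vesicle is perhaps a hundred times lower and arrives more slowly. AMPA receptors need roughly hundreds of micromolar for rapid, substantial activation. Stimulating many axons could pool enough glutamate, but fast miniature events in TTX are hard to explain without closely apposed release sites.

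We can also check that the recording is quick enough. Roughly 20 picofarads behind 15 megohms gives a time constant of 0.3 milliseconds, adequate for events lasting a millisecond or two. Poorer access would slow events, so it would not make spillover look synaptic. Gabazine removes GABA-A currents, and abolition by NBQX, compared with vehicle and with series resistance monitored, argues against noise, stimulus artefacts and rundown. Currents passed from a coupled neuron are also unlikely, since they would be heavily attenuated and slowed.

I would read it as you do and go ahead as planned. With those results, the risk of mistaken identity or spillover is small, and I would be quite confident that oligodendrocyte precursors in adult barrel cortex receive functional glutamatergic synapses, most likely acting through AMPA receptors.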